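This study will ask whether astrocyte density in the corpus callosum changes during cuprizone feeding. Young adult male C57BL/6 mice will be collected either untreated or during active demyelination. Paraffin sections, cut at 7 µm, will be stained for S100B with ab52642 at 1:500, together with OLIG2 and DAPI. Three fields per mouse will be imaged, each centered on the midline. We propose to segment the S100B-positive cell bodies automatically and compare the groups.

S100B will be the counting marker, as proposed. A marker can bias a comparison when its coverage differs between the regions or groups being compared. For S100B, that concern arises in the lateral corpus callosum, where it can miss a third or more of GFAP-positive cells and GFAP is needed to detect them. All our fields lie at the midline. With this antibody and preparation, S100B labels nearly all GFAP-positive cells there in both untreated and demyelinating mice, so we can take advantage of its easy segmentation.

Field positions will be fixed by anatomical landmarks before imaging, and the analyst will be blind to diet. Because S100B also labels oligodendrocytes in healthy and demyelinated tissue, we will inspect the OLIG2 channel and exclude double-positive cells. The remaining S100B-positive cell bodies will be divided by the callosal area sampled, giving one density per mouse.

We will compare those densities between the two groups and state the conclusion for the midline corpus callosum.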